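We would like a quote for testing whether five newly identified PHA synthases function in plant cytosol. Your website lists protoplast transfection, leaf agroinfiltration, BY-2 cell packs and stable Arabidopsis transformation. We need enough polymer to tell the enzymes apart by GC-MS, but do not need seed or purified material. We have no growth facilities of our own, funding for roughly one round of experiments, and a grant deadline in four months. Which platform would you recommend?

We recommend leaf agroinfiltration in Nicotiana benthamiana, with a second infiltration on day 5 and harvest on day 13. It provides grams of tissue and allows all five enzymes to be compared with replication, without you growing any plants. Cytosolic poly-3-hydroxybutyrate builds up slowly, so harvesting at peak expression, on days 3 to 5, could make all five look inactive. A shorter schedule might work, but would need a pilot first.

We would express each synthase with cytosolic PhaA and PhaB to supply substrate, plus the P19 silencing suppressor. A known active synthase and a mix lacking synthase would serve as controls. We suggest six plants per combination, with about 20 to 50 mg of dried tissue per GC-MS sample. Allow roughly nine to eleven weeks, including gene synthesis.

Cytosolic yields tend to be low, so we would check the positive control first and tag the synthases to distinguish poor expression from inactivity. We would take blot samples on days 3 to 5, since even active enzymes may be undetectable by harvest.

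The other platforms suit different needs:

- BY-2 cell packs are the best fallback and are attractive for screening many more variants.
- Protoplasts suit quick localisation checks but provide too little material for a dependable polymer comparison.
- Stable Arabidopsis suits seed or long-term studies but would overrun your deadline.

For the quote, please send the five sequences, any existing constructs, your deadline and the expected substrate preferences. The last matters particularly, because PhaA and PhaB mainly supply 3-hydroxybutyrate, and a medium-chain-length synthase could look inactive without a different precursor pathway.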